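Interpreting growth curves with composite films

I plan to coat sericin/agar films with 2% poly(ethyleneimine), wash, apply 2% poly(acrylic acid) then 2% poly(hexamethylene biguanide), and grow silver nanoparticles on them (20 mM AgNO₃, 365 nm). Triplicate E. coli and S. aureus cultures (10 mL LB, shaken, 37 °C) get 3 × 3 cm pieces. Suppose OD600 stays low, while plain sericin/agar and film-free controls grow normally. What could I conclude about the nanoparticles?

Your composite differs from plain sericin/agar in both its silver and its polymer coating, so could the coating alone keep OD600 low? It could. Poly(hexamethylene biguanide) is an antiseptic that inhibits both species at roughly a few µg/mL, and poly(ethyleneimine) also damages membranes. A 2% solution contains 20 mg/mL, so releasing just a few microlitres' worth of the biguanide could inhibit a 10 mL culture. Neither control accounts for this. Add fully coated, UV-exposed films without silver, and compare smaller pieces if both suppress growth completely.

As designed, you could conclude that the composite film inhibits both bacteria, but not that the nanoparticles contribute.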